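"This enzyme prefers methylated pectin" can be the wrong conclusion from a correct rate. Purchased pectins vary in length as well as methylation, and short chains often go with faster cleavage, so fragmentation may be what earns a product first place.

"This model finds binding partners best" can be equally wrong. Proteins bind themselves far more often than they bind any given other protein, so a model that favours self-pairs collects easy hits. Both winners can owe their lead to an incidental trait.

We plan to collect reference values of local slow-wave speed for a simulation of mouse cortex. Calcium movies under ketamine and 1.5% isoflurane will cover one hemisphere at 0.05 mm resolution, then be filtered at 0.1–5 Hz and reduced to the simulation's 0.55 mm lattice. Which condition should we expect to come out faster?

This ranking also admits a side contribution, with wave complexity in place of short chains or self-pairs. Coarse sampling raises the apparent speed of complex waves, probably as opposing arrival-time gradients cancel. Isoflurane tends to produce more such waves, so it may well lead on the lattice despite trailing at full resolution. We would then build a sampling effect into the simulation. High planarity on the lattice is no defence, since coarsening raises that too.

1. Measure both conditions at 0.05 mm first.
2. Approach 0.55 mm through several intermediate spacings, rerunning detection at each.
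3. Chart speed and planarity across the series.
4. Adopt the ranking only if it survives at the fine end. Otherwise, label it scale-dependent and quote each speed with its spacing.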